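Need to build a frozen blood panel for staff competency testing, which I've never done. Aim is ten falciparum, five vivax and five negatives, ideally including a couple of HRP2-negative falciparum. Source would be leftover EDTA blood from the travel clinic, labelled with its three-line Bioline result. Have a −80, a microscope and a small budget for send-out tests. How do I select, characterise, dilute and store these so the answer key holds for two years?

Base the key on microscopy and send-out four-species PCR, using Bioline labels only to shortlist. With permission for reuse, choose pretreatment, single-species samples and PCR-negative negatives. Make films and count before freezing, which lyses cells.

HRP2-negative falciparum is rare, and malariae or ovale can also trigger the Pf-pLDH line alone, though this may vary between settings. Label those samples species unresolved, and confirm falciparum by PCR before paying for hrp2/hrp3 genotyping. It's easier to request a double-deleted culture, such as 3BD5, because HRP3 can trigger the HRP2 line.

Dilute in screened, uninfected group O blood to about 2,000 parasites/µL, plus some at 200 to 500. Keep vivax and HRP2-negative samples strong, since pLDH lines are less sensitive.

Store coded, single-use 50 µL aliquots in screw-cap tubes at −80, making 50% extra. Have two readers set the key line by line from thawed aliquots, then recheck every six months and with new kit lots, retiring any that fade.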